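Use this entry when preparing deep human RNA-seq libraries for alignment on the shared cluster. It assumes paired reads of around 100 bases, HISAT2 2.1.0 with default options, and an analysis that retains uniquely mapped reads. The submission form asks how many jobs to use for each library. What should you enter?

HISAT2's uniqueness calls depend on which reads are aligned together. Across roughly 8–32 jobs, some multimappers become unique, lifting unique reads by 1–2% and lowering secondary alignments by up to about 10%.

1. Enter one by default, because the extra unique reads don't establish greater accuracy.
2. Before entering more, align a typical library both ways with identical settings, repeating the single job to gauge noise.
3. Compare uniqueness, secondary alignments, positions and your final result, because alignment rate conceals the shift.
4. Use several jobs only if the differences are within noise or immaterial.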